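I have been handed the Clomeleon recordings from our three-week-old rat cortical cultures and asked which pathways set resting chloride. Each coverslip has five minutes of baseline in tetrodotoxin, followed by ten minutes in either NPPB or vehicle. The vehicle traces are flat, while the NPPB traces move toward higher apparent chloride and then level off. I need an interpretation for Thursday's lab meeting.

Passive chloride follows voltage, and a 10 mV depolarization lifts its equilibrium level by about half. If NPPB depolarizes these neurons, chloride could enter through whatever remains unblocked, so I can't just blame acid quenching of YFP.

I'll repeat the treatment in 8 mM external chloride, substituting gluconate. A vanishing rise supports influx, while a surviving one suggests pH or optical interference. Substitution can shift pH, so I'll check that too. I'll also record NPPB's voltage effect through gramicidin patches, since influx requires a potential above chloride reversal. The causal link is unproven, but clamping voltage would test it.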